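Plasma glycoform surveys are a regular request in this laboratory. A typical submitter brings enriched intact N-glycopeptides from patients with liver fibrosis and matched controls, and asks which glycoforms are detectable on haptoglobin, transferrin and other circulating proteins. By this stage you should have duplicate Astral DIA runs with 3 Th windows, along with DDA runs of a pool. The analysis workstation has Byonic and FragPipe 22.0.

1. Load the DIA runs directly into Byonic. It calculates precursors from MS1 and needs no library. This matters most, since FragPipe's default glyco-N-DIA export sheds every glycan lacking a UniMod identifier, possibly approaching half your identifications. More DDA data or candidate glycans cannot undo that.

2. Allow two precursors per scan, because some spectra are mixed. Match precursors within 10 ppm and fragments within 20 ppm.

3. Keep hits passing a 1% false discovery rate in both duplicates, to limit chance matches.

4. Avoid swapping in MSFragger. With DIA-Umpire, expect about three quarters fewer hits, and with files simply declared DDA, expect barely any. Evidence for these proportions is slim, so try one file if in doubt.

5. Audit any library used for quantification by dividing exported by identified unique peptide-glycan pairs, overall and per composition. Tell the submitter what is missing, because omitted glycans receive no quantities.

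6. Confirm important assignments from Y ions and the monoisotopic peak, since a confident peptide can still carry the wrong glycan.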